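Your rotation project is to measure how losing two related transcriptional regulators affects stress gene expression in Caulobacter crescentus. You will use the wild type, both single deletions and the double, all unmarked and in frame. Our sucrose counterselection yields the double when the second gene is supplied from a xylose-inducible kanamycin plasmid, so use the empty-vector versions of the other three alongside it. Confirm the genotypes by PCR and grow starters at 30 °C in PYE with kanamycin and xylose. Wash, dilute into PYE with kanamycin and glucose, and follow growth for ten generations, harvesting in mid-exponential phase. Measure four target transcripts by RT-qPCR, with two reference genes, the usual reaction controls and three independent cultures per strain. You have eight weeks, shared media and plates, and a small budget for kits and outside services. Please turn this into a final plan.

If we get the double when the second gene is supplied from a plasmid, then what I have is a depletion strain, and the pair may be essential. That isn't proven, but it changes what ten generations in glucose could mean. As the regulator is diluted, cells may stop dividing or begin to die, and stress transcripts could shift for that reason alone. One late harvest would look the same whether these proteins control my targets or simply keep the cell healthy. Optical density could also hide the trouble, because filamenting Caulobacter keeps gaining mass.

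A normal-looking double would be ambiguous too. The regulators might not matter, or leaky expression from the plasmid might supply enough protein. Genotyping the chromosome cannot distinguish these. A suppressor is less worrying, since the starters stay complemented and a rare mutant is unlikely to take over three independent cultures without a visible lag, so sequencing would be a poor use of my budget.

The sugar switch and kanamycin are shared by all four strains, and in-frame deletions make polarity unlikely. Still, does the finished strain need the plasmid, or did it only help us recover the deletion? Counterselection shows what comes through on sucrose, and biased recombination or slightly slower growth could hide a viable mutant. Finding out takes little more than plates, and success would remove leakage entirely.

I'll freeze the strain, passage independent cultures for about a week in PYE without kanamycin or xylose, and screen daily for sensitive colonies, alongside an empty-vector strain to show ordinary plasmid loss. PCR will confirm that both genes and the plasmid are absent. Curing could select suppressors, so sequencing now earns its cost: I'll compare parent, intermediate and cured clones, and test any extra mutation by restoring the intact gene.

If the cured double is healthy, I'll measure growth and the four transcripts in triplicate beside plasmid-free wild type and singles in plain PYE. Only if the plasmid is selectively retained, or the clones are very sick or suppressed, will I use depletion and measure the residual regulator.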